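A force-angle correction is intended to make ant bites comparable when small and large workers open their jaws differently around one sensor. The best angle probably varies with size, however. Imposing a single curve can then distort the very thing being estimated, the rate at which force increases with mass.

Likewise, a model that sorts animal movement into roaming and dwelling may be required to treat scatter as bell-shaped. Unable to accept a stray reading as noise, it reports a brief change of state. Both models are rigid in the wrong place, and so they give way somewhere else.

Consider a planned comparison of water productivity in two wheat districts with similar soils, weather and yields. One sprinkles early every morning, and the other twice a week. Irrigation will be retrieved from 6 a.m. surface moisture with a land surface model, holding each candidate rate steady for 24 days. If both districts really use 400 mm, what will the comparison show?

The rigid element here is the steady rate, and the seasonal amount is what gives way. Like the ants' shared curve, one assumption serves unlike groups, so its errors need not cancel. Their direction must come from simulation: continuous light watering can leave modelled soil drier than equal pulses, probably through additional evaporation. The retrieval might return roughly 600 mm for the morning district and 500 mm for the other, creating a false productivity gap.

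Timing can thus alter mean moisture, beyond any effect of sampling just after watering. As little as 0.01 cm³/cm³ can shift totals by 20% or more, and excellent weekly correlation offers no protection. Because results vary among laboratories, first run 400 mm through the chosen model under all three schedules and compare moisture at observation times. Then retrieve each district with its own days and hours, checking seasonal bias on synthetic data before ranking them.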